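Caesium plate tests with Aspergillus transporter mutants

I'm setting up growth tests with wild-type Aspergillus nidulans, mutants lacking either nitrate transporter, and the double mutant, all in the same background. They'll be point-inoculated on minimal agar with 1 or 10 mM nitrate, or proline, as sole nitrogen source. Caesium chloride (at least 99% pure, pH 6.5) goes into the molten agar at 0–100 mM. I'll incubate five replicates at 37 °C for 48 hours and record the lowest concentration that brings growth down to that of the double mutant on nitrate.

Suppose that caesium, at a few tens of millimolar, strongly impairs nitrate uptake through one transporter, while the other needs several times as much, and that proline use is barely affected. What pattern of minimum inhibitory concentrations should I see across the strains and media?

Picture a spore landing on your agar. It swells and germinates over several hours using its reserves, then depends increasingly on external nitrogen. On nitrate it induces its transporters, with caesium already present and remaining there throughout. There is no wash or transfer during which it could recover, so the colony at 48 hours reflects sustained uptake through whichever transporter still works. On proline, it bypasses both.

The hyphae also meet up to 100 mM chloride, which could in principle be blamed for the inhibition. However, A. nidulans tolerates several times that concentration of sodium or potassium chloride, and the added osmotic load is only about 0.2 osmolar. Chloride would have to block nitrate use selectively at a few tens of millimolar to mimic your pattern, which is unlikely for transporters that work in ordinary chloride-containing media. General caesium toxicity through competition with potassium is more plausible, but it would also appear on proline, where you are supposing little effect. Keep potassium constant across media.

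You should therefore see the lowest MIC, around a few tens of millimolar, in the mutant that lacks the more resistant transporter and must rely on the sensitive one. The mutant lacking the sensitive transporter should need several times more, possibly beyond your 100 mM limit. The wild type should resemble that more tolerant mutant, or slightly exceed it, because its resistant transporter keeps supplying nitrogen. The ranking should hold at both nitrate concentrations. MICs may be higher at 10 mM if nitrate relieves the inhibition, though your assumptions don't establish that it will.

The double mutant has no meaningful MIC on nitrate, since it already defines your endpoint without caesium. On proline, all four strains should keep growing across the range, giving MICs above 100 mM.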